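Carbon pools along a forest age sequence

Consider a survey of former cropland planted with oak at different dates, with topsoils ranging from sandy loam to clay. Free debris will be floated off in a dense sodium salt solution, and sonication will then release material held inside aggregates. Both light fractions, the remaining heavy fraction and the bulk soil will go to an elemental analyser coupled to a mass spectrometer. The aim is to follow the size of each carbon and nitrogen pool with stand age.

Conventional protocols wash the heavy fraction with water, which removes carbon as well as salt. For such topsoils, sonicated and separated at 1.85 g/mL, three 80 mL washes per 10 g cost about a tenth of total soil organic carbon. Losses range from almost none to a fifth, so differences between sites can distort an age trend even when handling is uniform. Proceed as follows.

1. Choose either sodium iodide or sodium polytungstate for the whole survey. At equal sonication energy, iodide yields less intra-aggregate and more mineral-associated carbon.
2. Analyse the reagent powder for carbon and nitrogen, because some will remain in the sample. Ask the operator whether the instrument tolerates it.
3. Record the starting dry soil mass and carry out the separation.
4. Draw the liquid off the heavy fraction. Without washing, dry, weigh and homogenise it together with its salt.
5. If carbonates are present, remove them by acid fumigation in a fume hood.
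6. Calculate each pool as concentration × fraction mass ÷ starting dry soil mass. Dilution cancels provided that both concentration and fraction mass include the salt.
7. Divide the summed pools by the bulk value to obtain recovery, which will be somewhat short of complete.

Assess nitrogen recovery separately, since omitting washes does not put it right. Some polytungstate contains nitrogen and drives recovery above 100%, in which case try a low-nitrogen grade first. Washing reduces the excess, but a figure near 100% can conceal contamination balanced by loss. Nitrogen-free iodide recovers only about half to four-fifths, with or without washing, for unknown reasons.

Washing is acceptable for a given soil and liquid if washed and unwashed replicates rule out a carbon loss that matters. A nonsignificant difference among a few replicates is not enough. Otherwise, measure carbon unwashed, and wash a separate portion for any analysis that needs the salt removed.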